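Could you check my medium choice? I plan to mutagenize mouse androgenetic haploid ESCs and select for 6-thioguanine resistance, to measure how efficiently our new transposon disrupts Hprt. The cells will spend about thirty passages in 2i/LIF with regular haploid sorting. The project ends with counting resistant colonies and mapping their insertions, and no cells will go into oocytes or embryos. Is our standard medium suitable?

Yes, it is. These cells lose paternal H19 and IG-DMR methylation in 2i, which matters when they must replace sperm and support development. For that purpose, you would derive them in serum with a2i/LIF, using a Src inhibitor instead of the MEK inhibitor, and move early to serum-free N2B27 a2i/LIF.

Your experiment ends in the dish, and resistance from Hprt disruption does not depend on those imprints. Stay with 2i/LIF, sort for haploids shortly before mutagenesis, and run the selection as planned.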